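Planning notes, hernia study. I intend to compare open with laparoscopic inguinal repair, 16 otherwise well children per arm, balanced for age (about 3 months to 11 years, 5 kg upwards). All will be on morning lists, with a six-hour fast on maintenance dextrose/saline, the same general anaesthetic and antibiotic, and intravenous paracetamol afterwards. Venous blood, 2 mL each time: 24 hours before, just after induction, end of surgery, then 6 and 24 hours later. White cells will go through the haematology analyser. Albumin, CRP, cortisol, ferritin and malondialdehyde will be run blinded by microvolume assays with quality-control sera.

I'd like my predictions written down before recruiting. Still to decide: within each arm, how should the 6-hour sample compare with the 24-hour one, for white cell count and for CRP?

Five 2 mL samples take 10 mL over about two days, which matters most for the smallest child. At roughly 80 mL/kg, a 5 kg infant has 400 mL of blood, so the loss is about 2.5%. That would lower haemoglobin by only around 0.3 g/dL, and by less in larger children. It is too little to provoke a stress or acute-phase response, and both arms share it. The sampling schedule can stay.

The comparison therefore depends on how quickly each marker responds. Surgical stress releases catecholamines and cortisol, which move neutrophils off vessel walls and out of marrow reserves within hours. After a small, uncomplicated operation, that stimulus fades quickly and the count is falling by the next day.

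CRP has to be newly made by the liver in response to interleukin-6. It only begins to rise at about 4–6 hours and peaks at roughly 24–48 hours. Because normal white counts vary with age, I will compare each child's samples as pairs.

Predictions for both arms: the white cell count will be higher at 6 hours than at 24 hours, mainly through neutrophils, and will be heading back towards baseline by 24 hours. CRP will be near baseline or slightly raised at 6 hours and higher at 24 hours, although the rise should be modest after hernia repair.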